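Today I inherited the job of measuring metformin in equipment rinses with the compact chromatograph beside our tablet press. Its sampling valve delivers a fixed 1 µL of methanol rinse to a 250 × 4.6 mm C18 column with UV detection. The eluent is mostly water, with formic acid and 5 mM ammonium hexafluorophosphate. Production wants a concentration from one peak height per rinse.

A quick height reading could report a change in peak shape as a change in residue. When a dilute chaotropic counterion provides retention, methanol can distort peaks unpredictably even below 0.1% of the void volume. I cannot shrink this injection, so I will raise the salt to 20 mM and, where practical, redissolve rinses in mobile phase. Since I am extrapolating from nicotine, I will overlay about six injections of the strongest rinse, prepared as it will be routinely, and confirm that widths, shoulders and tailing agree before reporting anything.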